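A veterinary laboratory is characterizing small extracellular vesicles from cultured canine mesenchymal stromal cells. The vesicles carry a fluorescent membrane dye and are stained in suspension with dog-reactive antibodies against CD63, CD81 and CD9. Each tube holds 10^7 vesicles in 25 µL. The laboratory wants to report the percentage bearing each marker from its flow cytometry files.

A vesicle scores positive only after binding enough antibody. With concentration C, volume V and vesicle number N, antibody per vesicle is CV/N and crowding is N/V. Quartering V therefore worsens both. Measured CD63 positivity can drop about fourfold while CD81 and CD9 hold steady, and doubling C may not restore it. For each marker, compare 25 with 100 µL, vary N from 2.5 × 10^6 to 10^7, and titrate C against matched isotypes. Accept a condition only when higher C, higher V and lower N add no positives. The evidence comes from melanoma vesicles, so canine ones need this check.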